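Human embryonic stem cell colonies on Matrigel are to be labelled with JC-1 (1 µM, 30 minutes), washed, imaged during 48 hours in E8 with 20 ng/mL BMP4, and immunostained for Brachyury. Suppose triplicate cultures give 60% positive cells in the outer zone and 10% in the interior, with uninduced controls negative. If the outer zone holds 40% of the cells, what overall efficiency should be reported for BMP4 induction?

An overall efficiency must weight each zone by its share of the cells. The outer zone contributes 0.40 × 60%, or 24 percentage points, and the interior contributes 0.60 × 10%, or 6 points. Because the weights are cell fractions, denser packing in the interior needs no further correction.

These cultures differ from an ordinary BMP4 induction in having received JC-1 and repeated illumination. Identically handled uninduced controls show that this treatment does not switch on Brachyury by itself, but an effect on the response to BMP4 would not cancel, since a negative control has no response to lose. Edge cells may also take up more dye. Even so, lowering the total by five points through the edge alone would require suppressing roughly one in six of its responders. A brief 1 µM pulse followed by washing is mild labelling, and nothing given indicates damaging illumination or cell loss. There is no basis for adjusting the figure.

The zones could also differ in antibody access, making the dense interior appear falsely negative. However, permeabilised colonies on Matrigel are generally thin enough to stain throughout, and half of the interior's positive cells would have to be missed to shift the total by six points. A stronger edge response is expected anyway, because BMP receptors are less accessible in the tightly packed epithelial interior and secreted inhibitors further restrict signalling there. The interior cells were in the same inducing medium and belong in the denominator.

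The overall efficiency should be reported as 30% Brachyury-positive cells after 48 hours in 20 ng/mL BMP4 under these labelling and imaging conditions. The zonal values of 60% and 10%, and the 40:60 split of cells, should accompany it, since colonies of another size would give a different total.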